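A glance at the proteins of freshly isolated cartilage cells might persuade you that life in a joint is highly stressful. Yet much of that stress signature appears during the overnight digestion that frees them. Lightly fixing the tissue beforehand stops the cells from mounting it.

Cold is a weaker defence. Cells separated on ice for RNA sequencing still turn on heat shock genes, along with others specific to chilling, and so exaggerate the stress in the original animal. In each case, the specimen is alive enough to answer back.

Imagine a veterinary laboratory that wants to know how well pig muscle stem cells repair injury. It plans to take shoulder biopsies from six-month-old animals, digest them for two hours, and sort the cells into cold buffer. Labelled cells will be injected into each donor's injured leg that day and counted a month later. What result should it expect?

These cells, too, will have had hours to react to their own extraction. The enzyme bath is the provocation again, but its mark would now be a sparse graft, inviting the conclusion that pig cells have little talent for repair. Fixation is no help when the cells must go on to work.

Mice suggest another way out. In their muscle stem cells, digestion activates two stress-signalling enzymes, p38 and JNK, which reduce survival and engraftment even if the cells are never cultured. Whether pigs follow suit needs checking, by splitting a biopsy and comparing live yields with and without drugs that block both. Use 10 µM SB202190 and 2.5 µM SP600125 from mincing through sorting, with a tenth as much at harvest and in washes. Digest for only about 40 minutes, moving the cells already released to ice after the first 20.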